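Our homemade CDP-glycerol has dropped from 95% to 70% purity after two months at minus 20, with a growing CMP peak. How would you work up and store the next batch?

I'd keep the next batch cold, metal-free and at about pH 6.5, and store it in single-use aliquots at minus 80. The growing CMP peak fits the usual breakdown, in which a glycerol hydroxyl attacks the nearby phosphate and releases CMP and cyclic glycerol phosphate. Alkaline pH and divalent metals speed this up, so leftover magnesium or bicarbonate is the main suspect.

1. Assuming an enzymatic synthesis, stop as soon as conversion levels off. Chill it and remove the enzymes with a 10 kDa filter, without heating.
2. Add EDTA in slight excess over the magnesium, keeping the pH near neutral, and purify the same day.
3. Dilute and load on a Q column, then elute with roughly 0 to 300 mM NaCl at pH 6.5 over 20 column volumes, following 271 nm. Collect on ice and pool conservatively.
4. Concentrate and desalt on Bio-Gel P-2 or Sephadex G-10 in cold water. Watch the conductivity, as salt follows closely behind the product.
5. Check the pH and adjust to 6.5 if needed. Avoid Tris, which becomes more alkaline on cooling, and sodium phosphate, which acidifies on freezing.
6. Measure the concentration using about 9,000 per molar per centimetre at 271 nm, then snap-freeze aliquots at 10 to 50 mM. Thaw on ice just before use.

Ammonium bicarbonate elution saves the desalting step, but the pH can climb during concentration, so freeze and lyophilise those fractions immediately. If you only have a minus 20 freezer, store dry aliquots over desiccant in one without automatic defrosting. If it still degrades, make it in the reaction from CTP and glycerol-3-phosphate with the cytidylyltransferase.

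Run an HPLC trace on day one, after a week and then monthly. It's also worth checking the old stock's pH now, since that may identify the cause. You can repurify that batch on Q, or use it for qualitative tests after correcting the concentration, though CMP may inhibit your enzyme.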